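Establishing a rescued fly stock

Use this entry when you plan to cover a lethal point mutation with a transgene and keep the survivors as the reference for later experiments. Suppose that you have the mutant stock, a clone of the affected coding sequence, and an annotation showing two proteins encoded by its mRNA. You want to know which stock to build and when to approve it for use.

Rescue data usually come from counting homozygotes that survive with a transgene. Those counts can miss a second deficit, because a mutation in one gene of a bicistronic transcript can also deplete its functionally independent partner.

1. Identify the allele. For moi^1, go straight to the full moi-dTgs1 genomic fragment under the tubulin promoter. This allele roughly halves dTgs1, and moi alone leaves movement, wing and ptilinum defects. Other alleles may behave differently, so take them through the steps below.

2. Raise single-gene-rescued animals beside matched controls and score traits related to the partner. This is the central comparison, since survival alone does not show that the partner is normal.

3. Score adults before discarding any. Removing malformed flies removes the evidence of incomplete rescue. For dTgs1, examine wing expansion and ptilinum retraction.

4. Where movement is relevant, count third instar contractions per minute on 1% agarose. Use 10 to 12 larvae per genotype and ten repeated measurements, and work blind so that expectations cannot affect the count.

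5. Blot the partner if an antibody exists. For dTgs1, use 10 to 15 larval brains per sample in three independent experiments. Dilute custom rabbit anti-dTgs1 serum and HRP secondary to 1:5,000 each, and HRP-conjugated anti-actin to 1:100,000. Divide the roughly 60 kDa signal by actin to correct for loading, then by the control ratio.

6. If the results are normal, keep the single-gene rescue. Otherwise, try a construct with both genes intact, because a disabled partner cannot be counted on to replace the missing function. Adopt it if it corrects the deficit. If it does not, examine background, insertion site and expression.

7. If you cannot make these checks, build the stock with both coding sequences intact from the start.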